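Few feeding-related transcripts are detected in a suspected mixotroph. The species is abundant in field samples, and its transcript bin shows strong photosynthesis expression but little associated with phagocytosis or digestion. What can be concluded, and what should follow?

The species is expressing its photosynthetic machinery, but whether it feeds remains open. It may well have been living mainly phototrophically when sampled. However, feeding can be intermittent or confined to a few cells, and it uses general cellular machinery that need not be strongly upregulated. High abundance makes shallow sequencing a weaker explanation, but a bin captures only transcripts resembling its reference, so reference gaps can look like unexpressed genes.

I would proceed in this order:

1. Check recovery of core genes, and search unassigned contigs for cathepsins, V-type ATPases and actin regulators. Rebin against a second database with identical settings, adding transcriptomes of the species if available, and compare feeding gene expression between the bins. Good recovery and agreement make low expression more credible, though less so if the databases share source transcriptomes.

2. Compare expression across depths, nutrient conditions and times of day, normalising within the species. A coordinated rise under low light or nutrients would suggest inducible feeding.

3. Test ingestion directly. Offer fluorescent bacteria or small algae at about 10 to 30% of natural prey abundance for 30 to 60 minutes, with time-zero and killed controls. Include day and night incubations, and confirm that prey are inside the cells.

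4. If that is negative, try live prey and nutrient-starved or shaded cultures, or isotope-labelled prey with single-cell analysis. Acidotropic dyes alone are insufficient because they also stain other compartments.

Until then, report it as photosynthetically active, with no transcriptional evidence of feeding under the conditions sampled.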